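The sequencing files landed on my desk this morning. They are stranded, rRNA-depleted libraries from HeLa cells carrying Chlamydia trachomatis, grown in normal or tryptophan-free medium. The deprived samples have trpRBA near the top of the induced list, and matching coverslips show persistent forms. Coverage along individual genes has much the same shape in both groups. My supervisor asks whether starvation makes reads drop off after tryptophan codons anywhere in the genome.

So far I can say only that we detected no polarity with medium-only limitation. That treatment can give persistence and around a hundredfold rise in trpRBA without polarizing ytgCR. Deeper sequencing won't reveal an effect the cultures never had. Host tryptophan may sustain tRNA charging, though that explanation hasn't been measured.

My priority is therefore new cultures. I'll request 120 µM indolmycin over hours 8 to 28 of infection, in tryptophan-free medium so that the amino acid can't compete. Fed cultures and deprived cultures with vehicle go alongside. Interferon-gamma will provide confirmation through host tryptophan breakdown. In HEp-2 cells, 0.5 ng/mL is a starting point for adjusting dose and timing.

Before paying for libraries, I want evidence of polarity itself: ytgD:ytgA must drop relative to fed cells. A fivefold gap alone proves nothing, because at least that much is normal. Even if interferon passes, I'll sequence the indolmycin samples, as an operon can polarize without a change inside a gene.

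For each gene, I'll divide mean depth after the codons by mean depth before them, then divide by the fed ratio. I'll inspect ytgCR first. Hits get checked by qPCR as 2^(Ct5′ − Ct3′), with primers of 95–105% efficiency.

Equally spaced windows in groEL_1, which lacks tryptophan codons, and ompA, which has scattered ones, will test specificity. Since ompA may shift eventually, a pilot should find the briefest exposure that lowers ytgD:ytgA.

If we pursue Rho, parallel wells get 25 µg/mL bicyclomycin four hours before harvest. Recovery of ytgD:ytgA verifies the drug, but an unrescued gene could still be terminating.

I'll warn my supervisor that this reasoning leans on sparse evidence from one L2 gene, without an established severity cutoff. Some tryptophan runs stay flat even under harsh treatment. Coverage also can't distinguish decay from termination, and implicating particular codons takes mutagenesis.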